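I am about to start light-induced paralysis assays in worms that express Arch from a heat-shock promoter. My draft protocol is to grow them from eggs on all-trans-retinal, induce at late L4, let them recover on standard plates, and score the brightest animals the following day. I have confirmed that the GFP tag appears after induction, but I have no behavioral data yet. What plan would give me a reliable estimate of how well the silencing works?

Change the recovery plates first, because retinal has to be available after Arch has been made. You might expect a lifetime of feeding to leave enough for a partial response, but expect essentially none. The free supply apparently fails within roughly 6 hours, when Arch activity has barely begun, and full effect takes roughly 12. Picking bright animals will not help, as the tag glows equally well without retinal.

Heat shock at 37°C for 30 minutes, then recover the worms in darkness at 20°C on bacteria containing 500 µM retinal. Score them 12–24 hours after induction under 550 nm light at 11–16 mW/mm². If you need standard plates, postpone the move until hour 24. Once loaded, the protein works for at least a day without further feeding.

Run one group that always has retinal and one that never does. Give any fluorescent nonresponders retinal for 3 hours and test again, since a restored response points to missing cofactor. The depletion time is inferred from behavior, so pilot any different schedule.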